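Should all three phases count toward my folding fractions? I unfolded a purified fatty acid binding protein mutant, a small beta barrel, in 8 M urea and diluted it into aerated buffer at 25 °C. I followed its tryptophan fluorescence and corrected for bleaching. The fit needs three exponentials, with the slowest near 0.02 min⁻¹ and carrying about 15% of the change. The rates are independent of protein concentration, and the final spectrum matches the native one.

Yes, count all three. A slow tail needs separate treatment in GFP-family proteins, where immature molecules can refold and then gain fluorescence as their chromophore oxidizes. Your signal comes from tryptophan in a protein that forms no such chromophore, so there is no maturation to subtract. Report each rate with its fractional amplitude, Ai/(A1 + A2 + A3). The concentration independence and native final spectrum support your reading. As usual, these are fractions of the signal change, and equating them with populations requires a kinetic model.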